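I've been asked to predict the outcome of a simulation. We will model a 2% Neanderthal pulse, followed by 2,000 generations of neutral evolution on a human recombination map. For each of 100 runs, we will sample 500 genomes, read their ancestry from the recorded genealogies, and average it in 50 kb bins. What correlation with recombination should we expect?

Old, rare ancestry in small bins makes me wonder whether the score responds to something besides the amount present. Wheat leaves can read wetter from below than from above, probably because structure or composition affects the reflected light. Here the extra influence would be tract length. In real Neanderthal maps, callers disagree at fine scales and can give negative correlations with recombination, probably because they find the long tracts in low-recombination regions more easily.

But that requires a detection step that can fail. We take ancestry straight from the genealogies, so a 2 kb tract is counted as surely as a 200 kb one.

That leaves drift, which produces no systematic correlation with recombination. I'll predict values scattered around zero. We can keep the 50 kb bins, calculate one correlation per run, and report the mean and spread across the 100 runs.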